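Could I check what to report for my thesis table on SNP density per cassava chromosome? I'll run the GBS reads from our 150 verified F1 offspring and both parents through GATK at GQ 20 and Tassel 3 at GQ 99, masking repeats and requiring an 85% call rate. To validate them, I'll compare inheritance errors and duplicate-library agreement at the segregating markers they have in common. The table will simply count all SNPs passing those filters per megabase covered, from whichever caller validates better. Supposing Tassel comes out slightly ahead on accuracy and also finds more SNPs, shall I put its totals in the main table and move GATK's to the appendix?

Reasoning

The table counts every passing SNP, but the validation examines only segregating markers that both callers found. Those are probably the easiest sites, and Tassel's surplus lies entirely outside them. So I need to think about how a larger total could arise without more real variation.

Wrong parentage is unlikely with verified offspring, and the call rate removes poorly sampled loci. GQ 99 sounds stricter than GQ 20, but the callers' scores aren't calibrated to each other, and confident genotypes don't establish that a site is polymorphic. A site could pass with nearly everyone confidently homozygous and a few erroneous heterozygotes. Cassava also retains many genes from an ancient genome duplication, which repeat masking won't generally remove. Misplaced short tags from these could make nearly everyone look heterozygous, reproducibly across libraries. Neither class would enter the comparison.

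The callers can also differ over what counts as a SNP. GATK reports sites where the whole family is homozygous for a nonreference allele, whereas Tassel's comparison among tags can omit them. The totals may therefore measure different things, even with excellent genotyping.

The family gives me a way to sort this out. A real segregating SNP should have a heterozygous parent and an offspring minor allele frequency near 0.25 or 0.5. With 150 offspring, rare errors and universal heterozygosity are easy to distinguish from the expected genotype ratios.

I'm confident that the proposed validation cannot justify the totals, and I think inflation of Tassel's count is a substantial risk, though I can't predict its size. I wouldn't promote it yet. I would recount both sets using only sites that segregate consistently with the parents, allowing moderate distortion, and check duplicate agreement at each caller's unique sites. The main table should then show segregating SNPs per jointly covered megabase for both callers and their overlap, with raw totals in the appendix.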